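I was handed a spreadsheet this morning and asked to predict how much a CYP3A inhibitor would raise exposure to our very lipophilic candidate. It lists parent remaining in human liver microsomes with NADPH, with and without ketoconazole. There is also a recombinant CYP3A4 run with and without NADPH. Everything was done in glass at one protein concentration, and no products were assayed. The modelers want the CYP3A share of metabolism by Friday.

I should request liver incubations without NADPH before giving the modelers any number. The CYP3A share depends on total liver turnover, which these data cannot establish. The recombinant control looks convenient, but non-metabolic loss can shift by tens of percentage points between preparations even under these matched conditions. Borrowing it could invent the whole denominator. Loss that ketoconazole cannot block would then resemble another clearance pathway, making the interaction look reassuringly small.

I will ask for replicate liver pairs with and without NADPH, both inhibited and uninhibited, plus a microsome-free blank and sampling from time zero. For each pair, I will compute 100 × (parent without NADPH − parent with NADPH) / starting parent. Anything within scatter stays unresolved. If background rivals the signal, I will need background-corrected metabolite measurements against authentic standards. Only rates from the linear interval should enter the model.

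Evidence for such mismatches is limited, and our own controls will show whether this candidate is affected. Meanwhile, I will report liver recoveries, state that the fraction metabolized is undetermined and supply no placeholder.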